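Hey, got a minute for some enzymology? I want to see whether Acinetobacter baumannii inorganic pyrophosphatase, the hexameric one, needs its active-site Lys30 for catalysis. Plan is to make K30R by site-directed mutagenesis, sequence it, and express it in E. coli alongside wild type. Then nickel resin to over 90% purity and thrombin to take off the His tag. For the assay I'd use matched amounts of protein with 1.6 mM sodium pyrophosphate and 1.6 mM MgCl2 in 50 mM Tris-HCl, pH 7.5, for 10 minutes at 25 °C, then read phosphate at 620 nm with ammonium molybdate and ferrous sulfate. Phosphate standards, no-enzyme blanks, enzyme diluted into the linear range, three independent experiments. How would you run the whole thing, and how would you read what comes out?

If this gave the wrong answer with every control looking fine, I'd first suspect the source of any residual activity. E. coli has its own hexameric pyrophosphatase, which could carry over or possibly assemble with your tagged subunits. Neither a 90% pure band nor a no-enzyme blank would reveal it. With good overexpression, though, I'd roughly expect contamination of 1% or less. That could explain a trace of activity, but couldn't make a dead mutant look healthy.

Next, could the mutant simply be misfolded? That would need most of the protein to be damaged yet remain soluble through purification. Arginine keeps the charge in a solvent-accessible pocket of a robust fold, so this is unlikely. A matching gel-filtration profile would be useful reassurance.

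Finally, equimolar magnesium and pyrophosphate leave little free magnesium, which the enzyme also needs. Weaker metal or substrate binding could therefore exaggerate a turnover defect. That affects how you explain a loss, though the loss would still be real.

I'd run it as planned, purifying both proteins in parallel on separate fresh resin and measuring concentrations after tag removal. Start with matched amounts, then dilute each into its own linear range, keeping substrate consumption below about 10%. Read samples and blanks at a fixed time after adding the acidic reagent, since pyrophosphate slowly hydrolyses in it. Calculate specific activity using two phosphates per pyrophosphate.

I expect K30R to be substantially less active, meaning Lys30 matters and arginine cannot fully replace it. Titrating substrate with a few millimolar excess magnesium will separate binding from turnover. Treat activity around 1% or below as an upper limit unless you exclude host enzyme. If activity is near wild type, a positive charge may suffice, and K30A is the next test.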